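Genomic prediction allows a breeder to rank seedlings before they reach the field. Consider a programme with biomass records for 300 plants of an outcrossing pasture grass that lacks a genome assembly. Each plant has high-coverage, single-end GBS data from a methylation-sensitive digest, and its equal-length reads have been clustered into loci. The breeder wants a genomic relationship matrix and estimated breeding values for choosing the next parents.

A matrix calculated straight from a cstacks catalog may rest on a small fraction of the available markers. That program can silently omit most shared tags, particularly at high coverage, and no prediction model can restore loci that never entered the data. The reference is better constructed by a second pass through ustacks.

**Pool the loci.** Collect each plant's ustacks consensuses, assigning unique names that preserve sample identity. Combine them in an artificial FASTQ file with one high quality score throughout.

**Cluster across plants.** Run ustacks with `-m 1`, since the inputs are assembled loci that need no further depth support. Begin with `-M 2 -N 4` for an outcrosser. A low-diversity inbreeder would start at `-M 1`.

**Filter by presence.** Retain clusters represented in a chosen proportion of individuals, such as 50%. Count distinct plants, because one plant can contribute several records.

**Remove allelic duplicates.** Perform an all-against-all blastn comparison and reduce each group with 98% or greater identity to one tag. This step is essential because reads from alleles listed separately align separately, making heterozygotes appear homozygous and concealing SNPs.

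**Genotype.** Align the trimmed reads with Bowtie 2 and call variants with GATK. Accept genotypes supported by about eight reads or more.

**Validate.** Evidence for the procedure is limited to a few plant datasets and older software. Confirm that it captures nearly all shared tags from a comparable cstacks run, and that shared-tag counts climb to a plateau across increasingly large read subsamples. Explore adjacent mismatch and identity settings, choosing stricter ones if excess heterozygosity points to merged paralogs or homoeologs. Libraries made without methylation-sensitive enzymes also need screening for repeats.

The resulting genotypes can then be coded as allele dosages to calculate the relationship matrix and fit the prediction model.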